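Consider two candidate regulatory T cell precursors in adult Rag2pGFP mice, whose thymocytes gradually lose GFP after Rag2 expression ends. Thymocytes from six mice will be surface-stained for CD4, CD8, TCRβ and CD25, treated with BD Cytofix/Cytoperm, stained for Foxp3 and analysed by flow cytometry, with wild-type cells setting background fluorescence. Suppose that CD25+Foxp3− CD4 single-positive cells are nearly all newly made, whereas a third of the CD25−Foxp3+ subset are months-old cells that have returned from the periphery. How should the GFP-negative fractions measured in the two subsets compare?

We are reading age from a soluble protein, so let's ask whether our preparation keeps it in the cell. Cytofix/Cytoperm was designed for intracellular cytokine staining. It relies on formaldehyde crosslinking small proteins in place so that they stay put when saponin opens the membranes. Cytoplasmic GFP suits that chemistry well. The familiar severe GFP loss comes mainly with transcription factor buffers, which fix more lightly and extract more.

How much loss would matter? GFP in these thymocytes halves roughly every two to three days, so newly made CD4 single-positive cells are generally still well above background, while months-old cells have none left. We would need to lose most of the signal to merge those populations. Moderate dimming from fixation should push only the oldest, dimmest new cells below the gate. Foxp3+ precursors may be a little older and so contribute slightly more of these, but hardly a third of the subset. Both subsets also share a tube, and the wild-type cells, processed identically, account for fixation-induced autofluorescence.

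The kit's other assumption is that the antibody can easily reach its target, which is less true for nuclear Foxp3. We can expect weaker staining than with a dedicated buffer, and some Foxp3-low cells may be missed. That could shift the exact percentages. To erase the contrast, though, we would have to lose nearly all the old cells from the Foxp3+ gate or flood the CD25+Foxp3− gate with them. Returning CD25+ regulatory cells are generally Foxp3-bright, so substantial spillover is unlikely provided we see a distinct Foxp3+ population.

We should therefore find a clearly larger GFP-negative fraction in the CD25−Foxp3+ subset, at about a third, against a few percent or so in the CD25+Foxp3− subset. Enough GFP should survive this fixation for that difference to reflect the cells' ages.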